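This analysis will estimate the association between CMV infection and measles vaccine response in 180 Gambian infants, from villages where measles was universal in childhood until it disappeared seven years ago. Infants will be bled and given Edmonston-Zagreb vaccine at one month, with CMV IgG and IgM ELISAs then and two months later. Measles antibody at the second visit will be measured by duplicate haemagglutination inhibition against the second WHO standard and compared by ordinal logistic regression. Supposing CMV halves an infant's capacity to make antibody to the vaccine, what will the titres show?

Vaccination at one month falls while maternal measles antibody is still abundant. These mothers grew up when measles was universal, so nearly all will have lasting natural immunity and will have transferred substantial IgG. That antibody will neutralise much of the live vaccine, and such young infants respond weakly anyway. With a half-life of roughly four to six weeks, about a quarter to a third of it will remain at the second bleed, and haemagglutination inhibition cannot distinguish it from the infant's own.

We therefore expect most titres to fall between visits and to be similar in the two groups, even if CMV halves antibody production. Halving a small contribution will be lost in the wide variation in maternal antibody, particularly on a twofold dilution scale. Adjusting for baseline cannot recover a response that was blocked. CMV IgG at these ages will also be largely maternal, blurring the groups.

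A null result could not be read as CMV having no effect. We should instead vaccinate at about nine months, confirm that baseline measles antibody has waned, and measure responses two months later.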